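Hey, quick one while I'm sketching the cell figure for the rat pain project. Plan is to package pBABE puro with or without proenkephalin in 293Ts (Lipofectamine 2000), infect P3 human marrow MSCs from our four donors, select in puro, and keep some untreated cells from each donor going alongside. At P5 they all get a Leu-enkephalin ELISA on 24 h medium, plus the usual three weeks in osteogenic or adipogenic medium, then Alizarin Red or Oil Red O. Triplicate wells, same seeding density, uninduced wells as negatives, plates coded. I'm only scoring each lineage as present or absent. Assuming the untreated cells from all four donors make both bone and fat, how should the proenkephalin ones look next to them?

The vector first has to reach the MSCs, which requires gag-pol, an envelope that enters human cells, and dividing targets. Failure there would be obvious as death in puromycin. Selection then leaves behind uninfected cells, including many slow dividers, and the survivors expand to P5.

Could that history remove their ability to differentiate? Infection, selection and extra doublings can slow growth and weaken staining, especially adipogenesis. However, turning a positive well negative would require losing nearly all competent progenitors. Ordinary transduction leaves a polyclonal population with scattered insertions, and P5 is still reasonably early. Complete loss is unlikely unless only a few colonies survive, and the empty-vector cells would reveal it.

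The transgene product next enters the secretory pathway. MSCs have little neuroendocrine processing machinery, so some may leave as precursor or larger fragments that the ELISA detects poorly, while peptidases remove some free Leu-enkephalin. This could limit the measured increase without affecting the stains. Any opioid signalling back onto the cells would more plausibly adjust differentiation than abolish it. Finally, mineral stays in the matrix and lipid stays in droplets, so both accumulate through medium changes for staining.

The proenkephalin cells from all four donors should therefore score positive for both lineages, like their untreated and empty-vector counterparts, with Alizarin Red deposits after osteogenic induction, Oil Red O droplets after adipogenic induction, and negative uninduced wells. Staining may be somewhat weaker, but the figure would support retention of both capacities.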